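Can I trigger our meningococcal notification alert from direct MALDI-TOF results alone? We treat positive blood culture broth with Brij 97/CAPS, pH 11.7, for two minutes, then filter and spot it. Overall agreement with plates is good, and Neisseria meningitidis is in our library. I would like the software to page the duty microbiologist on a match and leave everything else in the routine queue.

Make Gram-negative diplococci on the smear trigger the page too, and always subculture untreated broth. Your preparation may miss meningococci half the time or more, reportedly because they lyse and wash through the filter. Good overall agreement hides this. Even thick-walled Cutibacterium acnes can disappear, so tolerance needs testing species by species.

Reports are limited and inconsistent, so check yours under appropriate containment. Filter equal blood-free suspensions after buffer or saline exposure and compare their spectra. If only the buffer portion fails, validate different chemistry instead of extending the treatment.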